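Dear colleague,

Anyone reading a brain scan would assume that a blank region was inactive. Yet EEG equipment worn in the scanner can dim part of the image, probably through its cables, and the software then drops that cortex as too dark to be brain. Activity can look one-sided because the other side was never analysed. Any admission rule modelled on typical cases can turn "never examined" into "nothing there", which brings me to your project.

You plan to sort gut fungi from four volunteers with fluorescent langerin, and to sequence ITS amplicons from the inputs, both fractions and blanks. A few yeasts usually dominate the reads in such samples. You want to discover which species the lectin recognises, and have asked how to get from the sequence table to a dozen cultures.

An enrichment ratio needs an input value, so you will be tempted to drop every fungus without one. That would be your image mask, with scarce fungi as the darkened cortex, and langerin could seem to prefer the dominant yeasts. Among bacteria, species seen only after lectin sorting can be specific binders. For fungi I only suspect it, and cultures will be the check.

Rank the well-measured taxa, then make another list of those undetected in inputs but repeatedly present in positive fractions. Give these no score, as you have no denominator. Move down any that are similarly common in blanks or matched negatives, but don't dismiss a skin yeast for being one. How it reached the tube and whether it binds are separate questions. Grow species from each list, include unstained and detection-only controls, and look for staining that drops with 20 µg/mL mannan and with 10 mM EGTA.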